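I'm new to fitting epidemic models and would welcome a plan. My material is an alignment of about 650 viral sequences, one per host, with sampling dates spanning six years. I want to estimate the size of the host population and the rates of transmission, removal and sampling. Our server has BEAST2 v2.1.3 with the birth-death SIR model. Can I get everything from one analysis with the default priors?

Plan on two analyses. Even with converged chains, those defaults miss badly on idealized simulated epidemics: population size N lands about fivefold above the truth, and transmission rate β typically about tenfold below it. Experience differs between labs, so begin by simulating several dated alignments like yours and checking whether your setup returns the N and β you put in.

For your own N and β, use approximate Bayesian computation with a tree-shape kernel, which performs much better on simulated data. Make a rooted, time-scaled maximum-likelihood tree, then run a chain of about 10,000 steps under bounded uniform priors, gradually reducing the acceptance tolerance from 0.02 to 0.01. Each step needs ten simulated trees, randomly cut down to your tip count. After ladderizing every tree and dividing its branch lengths by their mean, judge the proposal by its average normalized subset-tree kernel score against your tree, with decay 0.35 and branch-length tolerance 2.

The intervals can be wide, so show them. Then complete your results with BEAST2's removal and sampling rates.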